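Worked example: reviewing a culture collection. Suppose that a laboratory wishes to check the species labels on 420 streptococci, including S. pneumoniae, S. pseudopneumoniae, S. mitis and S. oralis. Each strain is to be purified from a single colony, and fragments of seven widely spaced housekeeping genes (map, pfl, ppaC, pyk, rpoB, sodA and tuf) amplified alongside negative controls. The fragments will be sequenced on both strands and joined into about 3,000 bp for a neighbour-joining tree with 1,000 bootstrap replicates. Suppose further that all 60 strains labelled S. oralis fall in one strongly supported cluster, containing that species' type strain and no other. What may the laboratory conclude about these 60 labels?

A species name is anchored to its type strain, so the question is whether these 60 strains belong with the S. oralis type strain and apart from those of its relatives. Here they share a cluster with that type strain alone, and the strong bootstrap support shows that the grouping is stable when the sequence positions are resampled. The collection also includes S. mitis, S. pneumoniae and S. pseudopneumoniae, so a strain belonging to one of these easily confused species had an alternative cluster to join.

The point to weigh is recombination. These streptococci exchange DNA, and an S. mitis strain carrying an S. oralis allele could be misidentified from a single gene. Could the same happen here? The seven loci are widely spaced, so one transfer will ordinarily affect only one of them, or about a seventh of the alignment. The other six would still place the strain with its own species, perhaps towards the edge of that cluster. To move convincingly into S. oralis, it would need to have acquired S. oralis alleles independently at most of the loci. That is very unlikely, and strains with such conflicting ancestry would tend to weaken the separation between clusters. Occasional imported alleles may be present, but they would not change these assignments.

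The sequences themselves rest on single-colony cultures, negative controls and reads from both strands. About 3,000 bp of protein-coding sequence also provides many more informative differences than 16S rRNA, which separates this group poorly.

The laboratory may therefore conclude that **all 60 strains are correctly labelled as S. oralis at the species level**. It can retain the labels and record them as confirmed by seven-locus sequence analysis against the type strain.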